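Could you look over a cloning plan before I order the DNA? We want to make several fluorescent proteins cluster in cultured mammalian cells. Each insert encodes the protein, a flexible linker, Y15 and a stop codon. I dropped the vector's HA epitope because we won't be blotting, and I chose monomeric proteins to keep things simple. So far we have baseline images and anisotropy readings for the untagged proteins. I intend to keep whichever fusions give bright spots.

Put the HA back, directly after Y15, or preferably reorder each insert as start, Y15, short glycine linker, protein, stop. A chain that ends in Y15 may barely assemble, so the epitope can matter even if you never blot.

Change your selection rule too. Spots seem to require the cargo's own subunits to associate, so you could discard monomeric fusions that cluster perfectly well.

1. Prepare untagged and central-proline controls for each protein.
2. Subtract untransfected-cell background from the parallel and perpendicular channels. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias.
3. Keep fusions with clearly reduced r, even if they look diffuse, and verify that they pellet from lysates. If r is unchanged, revisit tag position and expression.
4. Where you need visible granules, co-express a tagged tetramer, such as tetrameric Azami-Green, as a scaffold.

The positional effect is known only for superfolder GFP, and tails other than HA may not help. For each cargo, compare both recommended layouts with your tail-free design at equal expression.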